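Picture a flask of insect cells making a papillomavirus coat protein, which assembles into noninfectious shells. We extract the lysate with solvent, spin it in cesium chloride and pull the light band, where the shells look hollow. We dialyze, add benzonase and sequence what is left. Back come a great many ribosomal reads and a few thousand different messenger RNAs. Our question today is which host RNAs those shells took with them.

Most of you would rank the reads and call the top ones cargo, since they survived the nuclease. But cellular RNA can get through that whole purification with no capsid present, perhaps sheltered in complexes of its own. With nearly empty shells, it can be most of what you sequence.

So grow the same number of cells without the coat protein, and treat them identically, ideally in three separate preparations. Stand the tubes side by side and pull the control at the height of your band. You may see nothing there. Pull it anyway, because neither buffer nor whole-cell RNA tells you what survives at that density.

Now divide each transcript's counts per million in the shells by its value in the control. Begin with eightfold enrichment and an adjusted p below 0.01 from edgeR, discarding barely detected transcripts. Sequencing gives proportions, so check amounts by RT-qPCR on equal volumes.

If rRNA is unenriched, you cannot distinguish it from background. For enriched RNAs, ask whether opening the shells makes them digestible, and give the control that treatment too.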